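A shifted gel band shows that the proteins SpyCatcher and SpyTag have bonded, but not when. Even after boiling in detergent, leftover partners can apparently keep joining in storage, possibly because SpyCatcher refolds. Coupling then reads too high.

RNA from worms warmed in a digestion buffer can emerge in normal amounts yet broken into pieces, probably because nucleases work during the slow lysis. The fragments misrepresent the living animal's RNA. In both cases, chemistry continues past the moment the sample is meant to record.

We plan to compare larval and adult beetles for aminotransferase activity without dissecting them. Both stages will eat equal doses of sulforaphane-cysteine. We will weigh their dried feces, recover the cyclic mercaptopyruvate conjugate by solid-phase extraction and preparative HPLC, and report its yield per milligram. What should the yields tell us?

This plan counts a product after several steps during which more could form. Match the parts:

| Case | Original form | Interval | Inflated form |
|---|---|---|---|
| Coupling | Free partners | Storage | Bonded pair |
| Worms | Intact RNA | Lysis | Fragments |
| Beetles | 4-Amino analogue | Purification | Mercaptopyruvate (hydroxy) form |

Expect the yields to include converted precursor. A stage that excretes more amino form could wrongly appear better at transamination. Unlike nuclease damage, this conversion is spontaneous, so denaturing proteins will not stop it.

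The purified hydroxy form is therefore no proof of transamination. For each stage, run LC-MS on fresh crude extract, look 0.984 Da below the hydroxy form, and repeat after every cleanup step. Feed the [¹³C₃,¹⁵N]cysteine conjugate as well: a four-dalton gain in the amino form shows retained nitrogen and favors oxidation. Before calling any difference aminotransferase activity, test whether tissue extracts need oxygen or a keto acid.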